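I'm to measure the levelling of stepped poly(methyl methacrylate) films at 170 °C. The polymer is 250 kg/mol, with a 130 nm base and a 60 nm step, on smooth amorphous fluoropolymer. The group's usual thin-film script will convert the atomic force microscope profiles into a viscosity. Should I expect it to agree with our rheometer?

The script has a relationship built in that it never tests: flow scales as thickness cubed, which presumes no slip. If a built-in relationship is wrong, the reported parameter inherits the error. Pooled genetic screens suffer this when log abundance changes are assumed proportional to generations, and departures, whose origin is uncertain, become false hits.

Here, sliding would add flow, so I suspect I'll get a viscosity below the rheometer's and be tempted to blame confinement.

Gentle flow is no reassurance. Polystyrene levelling on this coating retains a slip length near 300–350 nm above roughly 100 kg/mol, and only its short chains give tens of nanometres. The scale is monomer size times monomers between entanglements, and my chains are well entangled too. I can't borrow the number, but even 100 nm would nearly triple the rate at my mean thickness of 160 nm. I'll anneal an identical film on bare silicon alongside, fix the ratio of surface tension to viscosity from it, and fit only slip on the coating. If slip explains any gap, a second thickness should give the same length.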